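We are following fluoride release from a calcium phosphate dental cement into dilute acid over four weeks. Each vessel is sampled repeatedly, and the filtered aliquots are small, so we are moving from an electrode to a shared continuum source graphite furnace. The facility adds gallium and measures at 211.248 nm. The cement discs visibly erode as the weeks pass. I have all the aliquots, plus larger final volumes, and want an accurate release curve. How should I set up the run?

The eroding discs release calcium and phosphate along with fluoride, so your matrix changes over time and could distort the curve. Your main protection is to vaporize only as hot as GaF formation requires. Calcium that is harmless near 1300 °C can remove about a fifth of the signal at 1600 °C, probably by atomizing and forming CaF. Phosphate adds overlapping absorption that strengthens with heat. Standards in water account for neither.

1. On a zirconium-coated platform, pretreat palladium–zirconium modifier (5 µg palladium) and 30 µg gallium at 1100 °C. After cooling, inject 6 µL of sample, another 30 µg gallium and 20 µg sodium acetate.

2. Pyrolyze near 500 °C, since fluorine is lost above 700 °C.

3. Scan vaporization from 1000 to 1600 °C with a standard, an early aliquot and a late one. Settle just beyond the signal maximum, usually at 1300 °C. The interference estimates rest on little evidence, so verify recovery with and without your highest calcium and phosphate levels.

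4. Look for the gallium line near 211.20 nm, which confirms an excess. Dense background structure suggests phosphate. Least-squares correction requires a phosphate reference free of fluorine.

5. Dilute toward 0.1 mg/L fluoride, which also eases any hydrochloric acid suppression. Gallium can contribute a blank near 0.03 mg/L, limiting dilution. Repeat blanks to catch carryover.

6. Unless you dilute many thousandfold, spike a second portion with 0.1 mg/L at equal dilution, staying below roughly 0.4 mg/L overall. From integrated absorbances, calculate c = 0.1 mg/L × (A_sample − A_blank)/(A_spiked − A_sample), then multiply by the dilution factor. Spiking cannot remove spectral overlap, so dilute further if phosphate structure persists.

7. Measure the larger final samples with your electrode too. Expect agreement only if the released fluorine is present as fluoride.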